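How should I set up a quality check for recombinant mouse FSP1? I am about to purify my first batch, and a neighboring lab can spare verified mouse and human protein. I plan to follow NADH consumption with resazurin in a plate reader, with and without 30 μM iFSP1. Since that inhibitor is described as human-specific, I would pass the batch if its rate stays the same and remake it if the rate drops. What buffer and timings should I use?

Replace the single-dose pass rule with a dose-response curve for each species. In the NADH/resazurin assay, iFSP1 inhibits purified mouse FSP1 with an IC50 of roughly 13 μM, against 0.3 μM for human. A dose of 30 μM substantially inhibits both, so your rule would have you remaking good protein.

1. Prepare 375 mM NaCl, 100 mM sodium phosphate, pH 7.0.
2. Dilute the verified wild-type mouse enzyme to 3 μM and the human enzyme to 0.3 μM. Dilute your batch to match the mouse reference.
3. Add an iFSP1 dilution series running from well below 0.3 μM to above 30 μM, with 0.1% DMSO as the control. Preincubate for 10 minutes.
4. Add NADH to 500 μM. Read absorbance at 340 nm every 15 seconds at room temperature, shaking at 300 rpm.
5. When the signal is stable, start the reaction with 200 μM resazurin.
6. Take the slope of the first 10 readings and divide it by the DMSO slope for the same protein.
7. Fit the response against log inhibitor concentration across three independent runs.

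The human-specific description comes from behavior in cells, where it holds at 10 μM. Why the purified mouse enzyme responds is unsettled, but the reference curves tell you what to expect whatever the cause. This recipe also uses ten times more mouse enzyme than human, which could inflate the gap between species, so the comparison that matters for your batch is with the mouse reference at the same concentration.

Expect your protein to keep nearly all its activity at submicromolar doses and lose much of it by 30 μM. Pass the batch when it is active in DMSO and tracks the mouse curve.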